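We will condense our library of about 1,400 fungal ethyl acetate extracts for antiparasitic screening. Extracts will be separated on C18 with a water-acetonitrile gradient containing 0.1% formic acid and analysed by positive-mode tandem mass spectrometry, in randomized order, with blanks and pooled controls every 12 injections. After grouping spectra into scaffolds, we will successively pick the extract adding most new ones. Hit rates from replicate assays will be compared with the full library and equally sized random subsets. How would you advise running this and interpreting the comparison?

The mass spectrometer responds to compounds that ionize and fragment well, whereas the parasites respond to potency and dose. Selection works if the visible chemistry is a reasonable proxy for each extract's overall chemistry.

Positive mode will underrepresent some acidic and phenolic metabolites. To undermine selection, however, much of the activity would have to come from invisible compounds that also occur independently of visible ones. That is unlikely in fungal ethyl acetate extracts, whose alkaloids, peptides, terpenoids and most polyketides give protonated ions or adducts under these conditions. Whole extracts are selected, so undetected compounds travel with their detectable biosynthetic relatives. Negative mode might change which extracts are picked, but probably would not change performance much, and a second full run is unnecessary.

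Medium components, adducts and in-source fragments can masquerade as new scaffolds. Subtracting blanks, including extracted uninoculated medium, and merging related ions should keep this minor. Concentrated extracts may also yield both more spectra and more inhibition. Injecting and assaying at matched mass concentrations limits that effect, while any remaining advantage of chemically rich extracts is a legitimate gain for screening.

If scaffold selection offered no benefit, its hit rate would fall within the distribution for random subsets, centred on the full-library rate. Higher scaffold coverage alone would prove nothing about activity, because the algorithm maximizes coverage by design.

The plan should therefore proceed in positive mode. Fix the grouping parameters and coverage cutoffs, such as 80%, 95% and 100%, before consulting assay results, then compare each subset with about a thousand random draws of equal size. The likeliest outcome is a much smaller library with a hit rate above that of the full collection. Exceeding the 95th percentile of random draws supports real enrichment. Report the fraction of all hits retained as well, since a higher rate will still mean losing some active extracts.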